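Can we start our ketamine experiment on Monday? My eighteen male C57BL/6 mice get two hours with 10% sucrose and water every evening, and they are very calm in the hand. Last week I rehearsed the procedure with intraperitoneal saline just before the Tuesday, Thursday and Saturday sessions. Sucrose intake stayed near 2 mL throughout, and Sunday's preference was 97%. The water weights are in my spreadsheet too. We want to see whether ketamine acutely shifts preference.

Preference can fall with sucrose intake unchanged, because an unfamiliar injection can make mice drink more water. Neither your steady sucrose readings nor an uninjected Sunday therefore shows that they are ready.

Compare water on the three saline evenings with the other evenings, since alternate-day injections can keep raising it. Switch to saline before every session, daily until ketamine, and budget about two weeks. As an untested rule of thumb, proceed after three injected evenings in a row with water and preference at uninjected levels. Make those your baseline, and run saline controls alongside ketamine.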